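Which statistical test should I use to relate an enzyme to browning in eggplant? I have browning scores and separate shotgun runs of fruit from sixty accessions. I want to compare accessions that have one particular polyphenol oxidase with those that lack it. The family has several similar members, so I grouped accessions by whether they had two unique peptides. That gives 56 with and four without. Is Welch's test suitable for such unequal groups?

Check the groups before testing them. Accessions lacking one family member can still yield several of its unique peptides, so your 56 may include negatives that would dilute a real difference.

Using only peptides exclusive to your enzyme, calculate 100 × residues covered in each accession / residues covered in any accession. Plot this against the mean count of a common set of non-overlapping exclusive peptides spread along the protein. Split at the gap, treating strong, nearly complete signal as present and weak, fragmentary signal as probably absent. Do not demand zero peptides. Set aside intermediate or conflicting cases, and verify that an abundant, universally expressed relative is stable.

Fix those assignments without looking at browning, and check a few by sequencing, since their error rate is unknown. Welch's test is then reasonable for independent accessions. If there is no gap, relate browning to abundance directly.

Should you extend the panel using tandem mass tags, mixed batches can give negatives almost full coverage, so classify by intensity against known negatives in each batch.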